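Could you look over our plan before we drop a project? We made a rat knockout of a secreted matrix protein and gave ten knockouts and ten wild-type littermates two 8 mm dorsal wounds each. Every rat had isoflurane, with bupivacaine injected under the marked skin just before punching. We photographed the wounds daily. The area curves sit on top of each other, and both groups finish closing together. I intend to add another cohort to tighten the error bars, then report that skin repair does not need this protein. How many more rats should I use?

The usual approach is to assume that a drug given to everyone cancels out, but that requires it to affect both genotypes equally. Bupivacaine at the wound can slow early closure for days after the numbness ends and remove the wild type's advantage, without shifting the closure day. More rats would only measure that biased comparison more precisely.

The evidence for masking comes from one gene, strain and dose in male mice with uncovered wounds, and other labs' findings are mixed. Use your next cohort to check it in rats.

1. Randomise each genotype to bupivacaine or saline, running all four arms concurrently. Agree on alternative pain relief with your vet and give it to every arm, bearing in mind that systemic analgesics can also affect healing.
2. Calculate f(t) as each day's area divided by day 0 area. Sum [f(t) + f(t+1)]/2 over daily intervals for the area under the curve (AUC). Analyse days 0–5 separately, and average each rat's two wounds.
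3. Estimate the AUC interaction with its confidence interval: (knockout − wild type) under saline, minus (knockout − wild type) under bupivacaine. Size the groups for this contrast using pilot variance.
4. Compare the two wild-type arms. If the drug slows them and narrows the genotype gap, that indicates masking.
5. Check the protein's expression in your strain, and test a second background before generalising. Wild types that make little may have little to lose.
6. If a deficit appears, confirm it by applying protein and vehicle to paired wounds on knockouts.

The saline comparison matters most, because you cannot call the protein dispensable without it. Until then, write: "No difference was detected under local bupivacaine. The drug may mask one, so the gene's contribution remains unresolved."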